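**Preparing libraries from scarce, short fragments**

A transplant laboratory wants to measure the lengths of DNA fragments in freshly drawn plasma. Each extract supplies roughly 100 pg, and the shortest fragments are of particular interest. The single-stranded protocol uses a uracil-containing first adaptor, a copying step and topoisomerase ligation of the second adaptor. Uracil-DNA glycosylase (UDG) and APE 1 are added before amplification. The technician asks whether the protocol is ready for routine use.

The DNA comes from fresh plasma and therefore carries negligible uracil. That settles the choice of dimer control, because UDG will find almost nothing to attack in the inserts.

Ancient DNA is different, since many of its terminal cytosines have deaminated to uracil. Digestion can then erase the 3′ C-to-T signal, even after copying, while 5′ damage, yield and mapping rate appear normal. Such samples call for an adaptor with a dSpacer, a stable abasic analogue, in place of uracil, and for omitting both enzymes. The plasma has no such signal to protect. Switching would only weaken dimer suppression at very low input, so the laboratory should proceed as planned.

1. Obtain a short, 5′-phosphorylated first adaptor with uracil near its 5′ end. Have it purified by HPLC. Purity matters, probably because topoisomerase joins unphosphorylated contaminants into dimers.
2. Denature the sample and ligate this adaptor to the single strands. Carry a blank alongside the extracts.
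3. Copy the ligated strands with Taq polymerase.
4. Attach the second adaptor with topoisomerase and purify the products.
5. Assemble a 50 µL PCR mix and add 1 µL each of UDG and APE 1. Incubate at 37°C for 15 minutes to destroy the dimers.
6. Raise the temperature to 72°C for five minutes to fill the nick. This must precede denaturation, because it completes the copied strand.
7. Amplify, then inspect the libraries and the blank for dimer products.
8. When first setting up, run a dilution series of input DNA to find the amount at which dimers appear, and confirm that routine samples lie above it.

Size selection would be sufficient for long inserts, but here it would discard the short fragments that the laboratory wants to measure. The uracil adaptor with digestion is the appropriate choice.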